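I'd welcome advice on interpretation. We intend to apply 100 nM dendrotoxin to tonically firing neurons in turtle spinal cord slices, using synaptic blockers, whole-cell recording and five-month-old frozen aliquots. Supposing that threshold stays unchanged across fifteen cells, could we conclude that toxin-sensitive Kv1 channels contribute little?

Your negative would rest on something kept for months, and substances can decline even in cold storage. The drug metronidazole disappears from refrigerated eggs, by an unexplained process, until contaminated eggs can test clean. Here the missing substance would be active blocker, and all fifteen cells could understate the channels' role together.

So that result alone would be inconclusive. There is modest evidence that correctly frozen dendrotoxin can weaken within weeks. Beyond about four, repeat with fresh toxin or show that your batch, on your rig, increases spontaneous inhibitory currents in rodent Purkinje cells. Compare spikes at matched interspike voltage too, since even responsive cerebellar nuclear neurons shift only 1.5 to 4 mV. Claim a minor role only with demonstrably active toxin and confidence intervals that exclude meaningful shifts.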